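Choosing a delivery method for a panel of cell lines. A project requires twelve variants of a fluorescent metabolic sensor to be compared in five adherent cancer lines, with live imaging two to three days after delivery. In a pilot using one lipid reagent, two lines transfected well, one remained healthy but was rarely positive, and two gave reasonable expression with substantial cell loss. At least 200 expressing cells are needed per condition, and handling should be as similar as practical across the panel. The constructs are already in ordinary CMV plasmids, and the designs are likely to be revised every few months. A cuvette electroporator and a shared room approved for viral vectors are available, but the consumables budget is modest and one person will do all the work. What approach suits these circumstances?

Keep the plasmids and tune lipid transfection for each line. Even 5% positives among 20,000 cells gives 1,000 candidates, and revised designs need no extra preparation.

For the two sensitive lines, halve the complexes, transfect near 80% confluence and change medium after four to six hours. Persistent loss may be apoptosis, so try the caspase inhibitor Q-VD-OPh (10, 30 or 100 µM) from 20 minutes before transfection until 48 hours. Rescued cells may remain stressed, so check sensor readings against DMSO controls.

For the resistant line, try a second reagent and tile more fields, then electroporate if still short. Standardize imaging medium and timing, compare cells of similar brightness, and include a reference sensor throughout. If you electroporate, test both methods in one easy line, since delivery stress can alter metabolism.

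Electroporating everything means sixty cuvettes per replicate, while lentivirus means recloning and packaging twelve constructs per revision. Save virus for the finalists or a line that fails both methods.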